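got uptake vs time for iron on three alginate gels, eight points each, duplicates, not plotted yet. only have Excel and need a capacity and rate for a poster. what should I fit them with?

Use the pseudo-second-order model, q = k*qe^2*t/(1 + k*qe*t), fitted with Excel's Solver add-in. Avoid the linear t/q plot, which flatters poor fits.

Plot uptake (mg/g) against time first, keeping duplicates as separate points. For each gel, put starting guesses in two cells: your highest uptake for qe, and 1/(qe × time to half that uptake) for k. Calculate predicted q, total the squared errors with SUMXMY2, and minimise that using GRG Nonlinear with automatic scaling.

If the curves miss systematically, try pseudo-first-order, q = qe*(1 - EXP(-k*t)), keeping one model for all three gels.

Show points and curves with qe and k. Label qe as equilibrium uptake at your iron concentration, since maximum capacity needs an isotherm, and flag it as extrapolated if uptake hasn't levelled off.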